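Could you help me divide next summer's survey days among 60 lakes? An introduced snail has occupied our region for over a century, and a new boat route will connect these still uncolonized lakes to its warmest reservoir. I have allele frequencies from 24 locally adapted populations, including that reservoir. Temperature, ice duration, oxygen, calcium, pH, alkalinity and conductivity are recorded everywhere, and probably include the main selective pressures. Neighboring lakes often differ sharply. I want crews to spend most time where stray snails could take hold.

Base the schedule on geometric genomic offset, which scores how poorly the reservoir's snails should match each lake. The crucial choice is to estimate each variable's SNP effects in its own latent factor mixed model.

Calcium, alkalinity and conductivity usually rise together, and 24 populations give a joint model little power to separate them. Its unstable coefficients could send crews to the wrong lakes. When the real drivers are among the measurements, double-counting by separate models is often the smaller error.

Scale all waters using the sampled populations' means and standard deviations. Pick the number of latent factors from a genetic PCA, then run `lfmm2` in LEA seven times, once per variable, with `effect.sizes=TRUE` and all L filtered SNPs. Stack the coefficient vectors as columns of B. For each lake's vector d of differences from the reservoir, compute dᵀBᵀBd/L. Adding seven single-variable offsets would lose the cross terms.

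Give the most days to lakes with low offsets and heavy boat traffic. Because support comes only from simulations, reserve some visits for lakes that move up when you drop a population or substitute ordinary environmental distance.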